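Widely different expansion dates from neighbouring populations might seem to show different histories. They can instead come from one shared history with two expansions, analysed with a genetic model that permits only one. Each fit follows whichever signal dominates, and may still pass its test. Too simple a structure thus turns into misleading parameter values.

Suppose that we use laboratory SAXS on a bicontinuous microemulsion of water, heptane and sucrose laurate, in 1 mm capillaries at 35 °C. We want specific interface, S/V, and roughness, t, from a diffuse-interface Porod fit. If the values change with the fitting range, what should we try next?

One permitted step in density corresponds to one permitted expansion, and each fitting range, like each population, may emphasise a different feature. In bulk-contrast neutron scattering, bulky sugar heads probably add a third level, lowering t and inflating S/V. They are also electron-rich, so a related error is worth suspecting with X-rays, although its size and direction need checking. Choosing the best-looking range could simply conceal it.

Keep the full range, constrain the background, and see whether q⁴exp(q²t²)I reaches a plateau under plausible choices of t. Fit the peak separately for period d. With φ as the oil fraction of oil plus water, (d/2)(S/V)/[φ(1−φ)] should lie near 6–7, and a larger value points to overestimated area. Given a plateau, report S/V and t as apparent. Otherwise withhold them, and report d and the correlation length.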